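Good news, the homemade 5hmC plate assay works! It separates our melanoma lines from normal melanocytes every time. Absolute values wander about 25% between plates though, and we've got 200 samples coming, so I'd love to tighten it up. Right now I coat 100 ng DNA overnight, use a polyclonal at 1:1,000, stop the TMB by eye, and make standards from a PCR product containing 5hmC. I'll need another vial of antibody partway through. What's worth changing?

Stop the TMB at a fixed time first, since judging by eye is your likeliest source of drift. Use room-temperature substrate, choose a time that puts the top standard around 1.5 OD after stopping, and add substrate and acid in the same order with a multichannel.

- Buy enough of one antibody lot now, because polyclonals vary between lots. If you can't match your current vial, pool old and new before starting, retitrate and aliquot.

- Make one batch of standards and freeze single-use aliquots. Dilute the PCR product into unmodified DNA so every well receives 100 ng and coats comparably.

- Put the same low, middle and high genomic DNA controls on every plate. Your melanoma and melanocyte DNA, plus a mixture, would do nicely.

- Measure DNA fluorometrically, and keep denaturation, coating time, temperature and washes constant. If you coat double-stranded DNA, your polyclonal may undercount 5hmC at CpGs whose opposite strand is unmodified. Try denaturing both controls and standards, and adopt that throughout if their relative signals change.

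- Run triplicates and spread experimental groups across plates, so that drift can't masquerade as biology.

Before starting the 200, run three plates on different days, aiming for a between-plate CV below 15%. If the controls still move together, normalise to the middle one and use the others to check the correction. Repeat any plate where they remain more than 20% off.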